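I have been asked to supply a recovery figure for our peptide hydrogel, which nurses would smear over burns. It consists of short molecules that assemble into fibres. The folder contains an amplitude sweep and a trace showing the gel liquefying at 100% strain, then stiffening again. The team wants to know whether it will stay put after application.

Smearing goes far beyond 100%, and G″ above G′ doesn't tell me the network was destroyed. Fibrillar gels can rebound from mild yielding yet barely heal after harsher shear. I'll run fresh samples at both 100% and 700%, each with three cycles of 10 minutes' shear and 50 minutes at a linear strain. I'll express recovered G′ as a percentage of the original baseline and base my advice mainly on the harsher run. Since 700% is only a thinly supported starting point, I'll check intermediate strains too.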